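A fly geneticist would naturally assume that a mutant's parent strain is its ideal control. But inbred parents can lay eggs that often fail, apparently very early. A mutation that harms embryos later then seems harmless, because the hatch rates match. Adding heterozygous sisters and staging the embryos can expose the difference.

A wheat geneticist would assume that a line missing a chromosome segment lacks its DNA. One standard line keeps some of it, possibly moved elsewhere, and misplaces markers until other lines are consulted. In each field, the reference stock has properties nobody chose it for.

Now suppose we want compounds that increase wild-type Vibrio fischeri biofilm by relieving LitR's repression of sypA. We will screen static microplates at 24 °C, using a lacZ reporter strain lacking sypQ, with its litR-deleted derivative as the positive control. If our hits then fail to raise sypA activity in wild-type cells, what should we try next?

You might suggest higher doses or a larger library. But our screening strain is a reference stock too, chosen because it makes less sticky cultures. Like the parent flies, it defines what counts as normal. Whereas they hide an effect, this strain can create one. Deleting litR roughly doubles the reporter when sypQ is absent, and does very little when it is present. We don't know why, and the evidence is narrow. Even a perfect LitR inhibitor could therefore disappoint us.

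So next, change the background. Compare wild type with a litR mutant, both matrix-intact, under the static conditions of the biofilm. Disperse pellicle and liquid together, and check total protein if clumps survive. That ratio tells you what blocking LitR could achieve. Include the screening pair as a separate test of interaction between the mutations. If the intact ratio is close to one, stop optimising against sypA and screen on biofilm formation itself.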